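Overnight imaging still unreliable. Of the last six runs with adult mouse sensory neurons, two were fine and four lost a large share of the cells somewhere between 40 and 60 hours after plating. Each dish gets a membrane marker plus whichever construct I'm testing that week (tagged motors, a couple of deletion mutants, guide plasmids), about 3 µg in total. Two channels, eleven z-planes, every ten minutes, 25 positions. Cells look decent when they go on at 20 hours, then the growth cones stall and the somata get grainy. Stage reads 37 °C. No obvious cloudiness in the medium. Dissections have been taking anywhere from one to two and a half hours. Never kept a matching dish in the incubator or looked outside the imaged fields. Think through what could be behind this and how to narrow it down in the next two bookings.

My best bet is phototoxicity, since each position gets over 3,000 exposures a day.

1. To reduce light, I'll try three planes every 20 minutes at lower power.
2. Evaporation or pH drift comes next, so I'll check humidity, CO2, dish weight and actual medium temperature.
3. Construct toxicity could explain the variation, so I'll try 1 µg total.
4. Slow dissections may contribute, so I'll keep ganglia cold and compare old timings with outcomes.

In the first booking, I'll run marker-only and construct dishes with full, reduced and unilluminated fields, plus incubator twins. Death only in illuminated fields means light, across the stage means environment, and in the twins too means DNA or prep, with untransfected neighbours separating those two.

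The second booking will test the fix. Failing that, I'll take twice-daily snapshots of incubator dishes.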